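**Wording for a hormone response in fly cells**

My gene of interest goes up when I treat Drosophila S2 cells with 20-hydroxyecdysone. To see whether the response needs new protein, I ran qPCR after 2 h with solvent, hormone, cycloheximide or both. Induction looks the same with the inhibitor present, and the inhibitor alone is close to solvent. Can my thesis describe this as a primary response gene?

**Best answer**

So far you can say only that it is resistant at 2 h. Blocking translation also prevents feedback repressors from being made and can activate stress kinases. This may let a transcript make up a substantial early shortfall before you harvest, even when the inhibitor does little by itself.

Find the first rise with a hormone time course at 0.5, 1, 2 and 4 h. Then, most importantly, run all four treatments at that onset as well as later. Wherever induction is significant, use linear quantities to calculate the fraction lost: 1 − (both − solvent)/(hormone − solvent). Repeat with inhibitor alone replacing solvent in the numerator, and flag any change of class.

Losses that stay below 20% support a primary response. An early loss of 20–80% suggests a secondary response, in that full induction needs new protein. A loss above 80%, with no inhibitor-only effect, is clearly secondary.

These are working thresholds, and the evidence comes from mammalian heart cells. Plot your four curves to see whether early suppression and recovery occur in S2 cells.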